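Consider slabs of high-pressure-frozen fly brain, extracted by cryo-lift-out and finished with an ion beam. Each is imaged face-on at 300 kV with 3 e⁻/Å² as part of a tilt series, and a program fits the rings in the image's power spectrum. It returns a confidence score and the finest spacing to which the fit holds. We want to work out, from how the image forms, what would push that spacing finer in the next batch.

A layer at defocus z contributes rings varying roughly as cos(2πλzk²), for wavelength λ and spatial frequency k. Averaging independent layers through thickness t multiplies these rings by sin(πλtk²)/(πλtk²), which first vanishes at spacing √(λt). Dose appears nowhere in this factor.

This simplified model plausibly explains why, across about 1–9 e⁻/Å², extra exposure raises confidence yet barely extends the fit. The variable to reduce is therefore t. Plot face-on fitted resolution against thickness measured in the tomograms, mill to the thickness that meets your goal, and verify the gain on the new slabs.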